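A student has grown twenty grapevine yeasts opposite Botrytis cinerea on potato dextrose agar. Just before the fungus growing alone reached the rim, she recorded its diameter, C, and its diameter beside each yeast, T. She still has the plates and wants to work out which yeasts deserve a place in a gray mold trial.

Diameter records accumulated growth, and dead hyphae stay in place. Therefore inhibition, 100 × (C − T)/C, cannot distinguish slowing from killing.

Only living hyphae grow again. Therefore transfer equal, yeast-free Botrytis plugs from every plate to fresh agar. Once controls grow well, compute 100 × treated regrowth/control regrowth, excluding the plug. Zero suggests death.

Any neighbor consumes nutrients, so an inactive yeast sets the inhibition baseline. Susceptibility varies, so use at least two Botrytis strains. Prefer yeasts that sharply reduce regrowth in one and exceed baseline inhibition in the rest.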